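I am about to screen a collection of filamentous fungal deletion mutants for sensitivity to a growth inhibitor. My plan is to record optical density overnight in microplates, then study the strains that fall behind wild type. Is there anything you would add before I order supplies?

Order agar plates for every strain, because a mutant with normal optical density can still be plainly sensitive on solid medium. Run both formats with wild type at zero, moderate and strong doses. Score germination, lag, liquid inhibition and hyphal extension separately, following colonies for several days. Compare each mutant's treated/untreated extension ratio with wild type's, and keep any strain that is reproducibly sensitive on any measure in either format. The evidence is slim and comes from furfural in Neurospora, so compare the formats in your system before trusting either alone.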